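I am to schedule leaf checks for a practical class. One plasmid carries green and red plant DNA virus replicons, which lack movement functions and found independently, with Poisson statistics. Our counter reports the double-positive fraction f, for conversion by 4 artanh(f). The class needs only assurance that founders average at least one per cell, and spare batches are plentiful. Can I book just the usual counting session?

Spread between cells might fake doubles, but these replicons cannot move. What catches my eye is the preset 50:50 split, since a mistaken preset shifts whatever is calculated from it. Linked replicons can found unequally, reducing doubles and making the estimate too small.

That would mislead me if I needed the actual mean, but I only need a minimum. Equal shares give the most doubles for any founder number, so the formula supplies a lower bound. A batch that passes cannot owe its pass to skew.

I'll book the usual session and use the usual conversion. One founder corresponds to f of about 0.245, so I'll release batches whose intervals lie above 25% and label them "at least one founder per cell on average".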